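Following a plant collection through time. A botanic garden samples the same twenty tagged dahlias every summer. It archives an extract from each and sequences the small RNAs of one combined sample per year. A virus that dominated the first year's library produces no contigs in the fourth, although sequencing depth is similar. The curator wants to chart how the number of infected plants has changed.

The usual approach treats the first library as a sensitivity benchmark and plots year four as zero, wrongly assuming a constant yield per infected plant. Virus abundance and host silencing both vary, so all twenty dahlias could be infected behind a blank library.

Instead, test every year's pool by RT-PCR, with controls and sequence confirmation, regardless of its reads. For each positive year, test the archived extracts individually and plot positives divided by plants tested. Label years with sequencing alone as undetermined, and leave a gap in the chart.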